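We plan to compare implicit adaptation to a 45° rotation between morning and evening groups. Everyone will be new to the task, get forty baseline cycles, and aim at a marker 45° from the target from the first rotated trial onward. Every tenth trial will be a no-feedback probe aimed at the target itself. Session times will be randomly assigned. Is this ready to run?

Self-selection by early risers is the obvious concern, but random assignment handles it.

The subtler issue is treating a suspended activity as absent, when a remnant can be enough to distort a measurement. Bacteria surviving in irradiated soil, for instance, can multiply and swell the counts of an added strain. In relearning experiments, a remnant of aiming probably enters probes and mimics implicit savings, because people aim much more at the start of their second exposure.

That bias depends on unequal aiming. Your marker prescribes the same aim in both groups from the outset, so neither has a larger strategy to carry over. This is the kind of comparison for which interleaved probes are reasonable. Run it as written, and compare baseline-corrected probe angles between groups.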